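Picture a fungal colony on a plate containing two drugs. It carries a resistance from each parent, so we count it as a cell fusion. But certain mutants fuse normally under the microscope and still give few colonies, probably because the fused cells stall or die. The plate scores two achievements, fusing and growing, and we blame every failure on the first.

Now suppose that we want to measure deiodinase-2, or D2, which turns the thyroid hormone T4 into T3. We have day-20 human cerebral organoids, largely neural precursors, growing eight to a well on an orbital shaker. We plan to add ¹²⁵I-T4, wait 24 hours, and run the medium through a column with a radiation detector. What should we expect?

Notice that we are again scoring a later event, so any loss in between will look like inactivity. Making T3 is our fusion. Getting it intact into the medium is our colony.

The analogy can't tell you how much goes missing, so I will: expect no detectable T3, although the enzyme is active. Precursors possibly hold on to what they make, and their deiodinase-3 could also destroy it.

So at this age, measure D2 in sonicates. That removes the need for export, but you must still protect the product, so include 10 nM unlabelled T3 to compete for deiodinase-3. Start with 50–100 µg protein, 20 mM dithiothreitol, tracer and 1–2 nM T4. Incubate for one to three hours at 37°C beside tissue-free blanks, then extract the whole reaction with cold methanol for your column.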